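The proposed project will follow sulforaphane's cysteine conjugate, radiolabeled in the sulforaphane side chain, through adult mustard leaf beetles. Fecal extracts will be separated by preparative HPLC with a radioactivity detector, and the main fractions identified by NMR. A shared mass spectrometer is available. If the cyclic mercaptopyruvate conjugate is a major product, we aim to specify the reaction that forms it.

The customary analysis would identify the purified hydroxy compound and infer transamination from its missing cysteine nitrogen. However, NMR describes the molecule after purification, and a side-chain label says nothing about that nitrogen. In cabbage stem flea beetle extracts, a 4-amino analogue partly becomes the hydroxy compound during preparative HPLC. We will check whether this applies to our species.

Before fractionation, crude extract and a precursor-free control will undergo LC-MS for [M−H]− 295.025 and 296.009. Failure to detect the lighter ion will not exclude prior conversion. If it is detected, we will feed [¹³C₃,¹⁵N]cysteine conjugate, expecting gains of four daltons for amino and three for hydroxy, and assign the resulting m/z 299 peaks by retention time.

Any collected amino fraction will be rerun over time. Radioactivity moving into the hydroxy peak will indicate conversion, and hydroxy totals will carry a note that they may include converted material.

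We will then explore whether tissue extracts require a keto acid or oxygen for each product, without taking oxygen independence to exclude oxidation. Both transamination and amino-group oxidation will be reported as candidates unless an assay separates them.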